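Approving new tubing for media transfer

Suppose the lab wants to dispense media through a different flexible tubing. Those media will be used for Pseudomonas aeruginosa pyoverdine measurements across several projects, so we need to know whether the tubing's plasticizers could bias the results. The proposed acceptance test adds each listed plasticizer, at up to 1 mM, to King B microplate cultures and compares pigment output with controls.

1. Withhold approval after a negative plate test. Some plasticizers pass it yet, at 1 mM, remove about 20–80% of the pyoverdine output in M9 succinate flasks. This happens in at least one strain, so check ours.
2. Repeat negatives at 1 mM in 5 mL of M9 succinate, shaken in 50 mL Erlenmeyer flasks. Keeping the wells and replacing only the medium may still hide the response.
3. Run solvent-matched controls, and make all test media without the tubing, so that the baseline is free of its additives.
4. Divide supernatant A405 by culture A580 and compare with the controls. This allows for differences in growth.
5. Examine each absorbance and cell-free compound blanks, because droplets could raise A580 and fake a decrease. Clumping also spoils that reading.
6. Record flask negatives with their dose, medium and vessel, since the finding covers those conditions.
7. If a plasticizer is active, hold the tubing back and compare tubing-exposed with unexposed medium in flasks, because actual leaching may be far below 1 mM. Base acceptance on that comparison.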